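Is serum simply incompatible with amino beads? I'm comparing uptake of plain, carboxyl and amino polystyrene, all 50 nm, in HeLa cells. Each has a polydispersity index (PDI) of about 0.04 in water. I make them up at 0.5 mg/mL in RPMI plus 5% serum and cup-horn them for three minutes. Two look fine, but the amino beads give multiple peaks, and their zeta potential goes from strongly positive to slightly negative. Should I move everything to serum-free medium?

Try leaving out the cup horn before changing your medium. You added serum and ultrasound between the good reading and the bad one, and ultrasound can aggregate amino beads in this kind of medium while sparing the other two. The charge drop looks persuasive, but vortexed amino beads can undergo it and remain largely unclustered when fresh.

Make one new tube and split it. Vortex one part, give the rest your usual three minutes, and run both right away against a medium blank. If the vortexed part repeatedly shows one main peak near bead size and a PDI of about 0.2 or lower, use it, ideally after an electron microscopy check. If both fail, then explore medium, concentration and stock. This behaviour hasn't been mapped across suppliers or settings, so run the test on all three types.

Different mixing methods are fine when they produce similar dispersions, whereas unequal clumping can masquerade as surface-dependent uptake. Dose promptly and remeasure at your endpoint, since the amino suspension may broaden considerably over a day even without sonication.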